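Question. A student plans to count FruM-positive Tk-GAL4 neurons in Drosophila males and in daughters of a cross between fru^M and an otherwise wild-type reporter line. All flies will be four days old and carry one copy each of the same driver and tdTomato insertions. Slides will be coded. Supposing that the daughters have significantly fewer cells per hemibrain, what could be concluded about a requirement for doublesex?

Model answer. Unequal reporter dosage would not explain the gap, because every fly has the same insertions in the same number.

The weakness is that a single heterozygous genotype stands for everything a gene can accomplish. Two genotypes with equally many productive copies can still differ in phenotype, so the limit of one need not be the limit of the gene.

These daughters are fru^M/+, and a shortfall is expected in them. Attributing it to doublesex would understate the reach of fru, because females with fru^M over the fru^4-40 deficiency attain the male count of about five to six while still splicing doublesex in the female way. Nor is one FruM-producing copy simply too few. Both female genotypes have one, as do +/fru^4-40 males, whose neurons are normal. The cause remains unresolved.

Nothing about doublesex therefore follows. The student should cross the deficiency into the reporter line and add fru^M/fru^4-40 females, without substituting the hypomorphic fru^FLP for the deficiency. Controls should be females lacking fru^M and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Counts should be compared by ANOVA with Tukey's test, with fru^M/+ and fru^M/fru^4-40 females entered as distinct groups.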